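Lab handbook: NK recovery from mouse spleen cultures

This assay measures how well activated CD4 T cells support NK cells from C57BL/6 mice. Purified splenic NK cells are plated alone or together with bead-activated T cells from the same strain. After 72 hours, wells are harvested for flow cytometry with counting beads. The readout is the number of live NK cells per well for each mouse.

Identify NK cells by a dye applied before culture, and keep those that stain dimly for CD3 or CD4. Human NK cells can acquire these markers during contact with activated T cells, so a CD3-negative gate undercounts mixed wells. Treat this as a possibility to test in mice.

1. Label all NK cells with CFSE before plating, and include T-only wells. The dye records identity regardless of later surface changes.
2. Harvest with EDTA and pipetting, and gate live singlets tightly, because conjugates also carry both lineages' markers.
3. Select dye-positive cells, allowing for division, and confirm NK1.1 and NKp46, since CD56 does not identify mouse NK cells.
4. Inspect CD3 and CD4 last, rejecting only events as bright as T cells in that well. A cutoff from NK-only wells would remove shifted NK cells, probably including those that were helped.
5. Count all conditions this way, and record 1 − (strict count/inclusive count) per mouse to show what strict exclusion costs. If labelled cells show no shift, conventional gating is adequate.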